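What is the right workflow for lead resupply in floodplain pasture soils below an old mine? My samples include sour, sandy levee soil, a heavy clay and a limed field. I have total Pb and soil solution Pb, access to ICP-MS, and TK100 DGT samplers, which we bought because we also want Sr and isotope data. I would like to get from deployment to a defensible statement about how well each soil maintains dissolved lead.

Use Chelex samplers for Pb resupply, and keep your TK100 for Sr and isotope ratios. TK100 contains an acidic extractant that releases protons during uptake. This apparently mobilizes sorbed Pb, so results can run about three to ten times above Chelex. Your weakly buffered levee soil is most at risk, but liming does not assure protection.

1. Deploy both types on separate portions of each soil at identical moisture and temperature, for example for 24 hours. Measure soil solution Pb under those conditions too.

2. Elute and calculate the bound mass, M = ce(Vlayer + Veluate)/fe. Here ce is the eluate concentration, the volumes are those of the binding layer and eluate, and fe is the recovery for that resin and eluate fraction.

3. Convert this to cDGT = MΔg/(DAt), where Δg is the diffusion layer thickness, D the diffusion coefficient, A the window area and t the deployment time.

4. Work out R = cDGT/csolution for each resin. Where TK100 is clearly higher, draw your conclusion from Chelex. An R around 0.2 means replenishment is limited.

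5. If R exceeds 1, exclude measurement errors and then read it as mobilization. A value below 1 can still be inflated.

6. Label any unpaired TK100 result an upper bound. The excess depends on the soil, so no fixed factor can correct it.

7. Compare pH at the sampler face with bulk pH, and titrate each soil with acid to measure buffering. This matters because acidification is the likely cause but has not been confirmed at the interface.

Pb isotope ratios should agree between resins where the soil's Pb is isotopically uniform, but verify this if mine lead mixes with other sources. Take Sr from TK100, because Chelex can read far too low, probably through competition from other cations. Expect it to reflect the grass's Sr isotope ratio, but not its Sr concentration.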